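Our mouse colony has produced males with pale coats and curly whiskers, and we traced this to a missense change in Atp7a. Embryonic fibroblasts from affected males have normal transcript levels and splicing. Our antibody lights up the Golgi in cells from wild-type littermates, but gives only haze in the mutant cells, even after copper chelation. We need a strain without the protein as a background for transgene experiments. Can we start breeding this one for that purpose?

Wait until you have a Western blot, because these mice may make a normal amount of ATP7A. Staining of the endogenous protein depends on its being crowded into the trans-Golgi network. A variant that cannot collect there may be spread too thinly to distinguish from haze. With intact RNA, consider this before degradation.

Prepare whole-cell lysates from mutant and littermate fibroblasts, and include Atp7a-deleted cells to identify the specific band. Load equal protein and use an unsaturated exposure. Alongside this, stain copper-loaded wild-type cells. If they fade too, you have shown that your imaging misses dispersed protein.

A normal mutant band means failed Golgi localisation. The strain would then suit trafficking work, but it would be a poor null background, since the dispersed pump might still transport copper. If the band is much reduced, compare cultures grown at 30 °C and 37 °C, where recovery in the cooler culture would support misfolding.

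The expectation of dispersal comes from a small number of human lines, so base the breeding decision on your own blot.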